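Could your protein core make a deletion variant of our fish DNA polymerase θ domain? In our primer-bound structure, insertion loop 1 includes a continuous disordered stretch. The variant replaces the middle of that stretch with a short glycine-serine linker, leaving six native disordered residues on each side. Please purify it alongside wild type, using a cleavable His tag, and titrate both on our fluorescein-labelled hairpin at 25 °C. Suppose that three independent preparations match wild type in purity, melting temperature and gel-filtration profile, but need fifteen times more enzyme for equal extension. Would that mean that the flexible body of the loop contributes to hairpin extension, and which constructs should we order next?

The two proteins will share an expression host, a purification and a substrate, so I want to know what else could separate them by fifteenfold. A bad batch is hard to sustain across three independent preparations. Matching purity, melting temperature and gel filtration also leave little room for gross misfolding or aggregation. Those measurements don't count active sites, but blaming dead enzyme would require over ninety percent of the variant to be inactive every time while looking physically normal.

Could the shortened loop pull on the structured part of the thumb? That would worry me if the junctions sat against ordered residues. Here, twelve native disordered residues plus the linker can span more than 40 Å, so the anchors should have generous slack. Nor does disorder argue against a function, since a mobile segment can touch DNA transiently without ever giving interpretable density.

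Then there is what both reactions share. The tag is cleavable, so it needn't contribute to DNA binding. Fluorescein could alter affinity somewhat, but both enzymes see the same labelled hairpin, and the claim concerns extension of that substrate. A temperature of 25 °C is reasonable for a fish enzyme, and equal melting temperatures argue against selective unfolding. The titration won't distinguish binding from catalysis or processivity, but any of those would count as a contribution.

What the deletion does change together is length, composition and residue order. A full-length glycine-serine replacement would restore length alone, while a scrambled native segment would also restore composition and net charge. Rescue by both would point to length, rescue by only the scramble to composition, and rescue by neither to a particular sequence.

Yes, I would be fairly confident that this result means the flexible body of the loop contributes to hairpin extension. Make the deletion as designed. Next, order two constructs at native loop length, one replacing the deleted segment with glycine-serine and one with its own residues scrambled. Keep the six native residues on each side, and titrate both alongside wild type and the deletion.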